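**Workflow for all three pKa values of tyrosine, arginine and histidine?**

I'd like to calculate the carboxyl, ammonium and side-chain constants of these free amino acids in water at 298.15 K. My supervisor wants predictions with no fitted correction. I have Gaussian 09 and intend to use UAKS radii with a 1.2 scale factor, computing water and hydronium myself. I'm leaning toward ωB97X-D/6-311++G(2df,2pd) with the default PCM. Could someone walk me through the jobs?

Change the solvent model first. The default is IEF-PCM, and with your radii and reference it lands about two pKa units high on average. D-PCM with explicit escaped-charge compensation gets rid of most of that and improves RMS error by around 0.5–1 unit. Simply typing `DPCM` isn't the whole recipe, because you need the compensation to get the gain.

1. Find the lowest conformer of every protonation state and optimize it with IEF-PCM/6-31+G*. Optimize water and hydronium that way too.

2. Replace ωB97X-D with M06-2X. With your proposed functional, compensated D-PCM actually loses to IEF-PCM.

3. Drop down to `6-31++G**` or `6-311++G**`. Your bigger basis usually gives poorer pKa values here.

4. Set up single points with `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`. After the geometry and a blank line, add the following, in which the first line switches on the compensation:

```
ICOMP=4
Radii=UAKS
Alpha=1.2
Surface=SES
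```

5. Run every species this way, including water and hydronium. Don't recycle their IEF-PCM energies.

6. For each deprotonation, add the aqueous free energies of the conjugate base and hydronium, then subtract those of the acid and water. With that ΔG in kcal/mol, your pKa is ΔG/1.364 − 1.74. The 1.74 is the bulk-water term.

Budget for misses of about two units even then, and bigger ones on side chains. Those of your arginine and tyrosine will still come out too high.

When you write up, bear in mind that nobody can tell from better agreement alone whether the density outside the cavity is handled better or errors from the radii and reference are being cancelled. Keep the options together, since even the direction of the bias depends on the cavity: at a scale of 1.1 with a van der Waals surface, IEF-PCM runs about eight units low. Go with the block above, and report the side chains separately.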